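Fluorescence anisotropy is meant to measure protein in a lysate, because a labelled probe tumbles more slowly once bound. But I read that leftover DNA and RNA raise the signal without any target, probably through viscosity. The general point I take is that a sample can score highly by possessing something else to which the readout responds.

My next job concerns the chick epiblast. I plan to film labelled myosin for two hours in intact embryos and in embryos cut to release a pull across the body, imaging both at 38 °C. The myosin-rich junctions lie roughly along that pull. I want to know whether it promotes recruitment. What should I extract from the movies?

Cutting may change orientation as well as tension, and orientation would feed any score tied to the body axis. Alignment would then be my nucleic acid, making intact embryos look better at recruiting. An enzyme can remove the lysate's interference, but I need the pull, so my separation must be mathematical.

In Drosophila, pulling can swing myosin-rich junctions towards an axis and lift projected polarity with no added recruitment. Labs disagree, and I can only suspect it in chick, so I'll first compare orientation distributions. Then I'll fit the second harmonic of junction intensity against angle, cell by cell, and take its unprojected amplitude before averaging. That amplitude and its rate of change will test recruitment across embryos. Alignment gets its own plot.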